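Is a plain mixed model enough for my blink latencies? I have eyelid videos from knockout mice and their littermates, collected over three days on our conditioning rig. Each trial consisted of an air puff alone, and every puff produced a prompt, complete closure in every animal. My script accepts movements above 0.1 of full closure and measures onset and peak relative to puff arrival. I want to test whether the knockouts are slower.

Yes, it is. Run `latency ~ genotype + factor(day) + (1|mouse) + (1|mouse:day)` for each of your two measures.

You may have seen people add blink amplitude to such models. That matters for conditioned responses when one genotype learns less well. The 0.1 criterion picks up little twitches at arbitrary times, and the fewer real responses an animal makes, the more those twitches distort its apparent timing.

What settles your case is that every puff evoked a full reflex closure. Each trial supplies an unmistakable response of the same size, so neither genotype has empty trials in which a twitch could be scored in place of a blink. There is no amplitude difference to adjust for and no reason to raise the criterion.

Do the normal housekeeping: exclude trials in which the lid was already moving, and apply one onset definition throughout. Reflex blinks are fast, so state your frame rate. Then present the genotype effect and its confidence interval as your estimate of how much reflex latency differs.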